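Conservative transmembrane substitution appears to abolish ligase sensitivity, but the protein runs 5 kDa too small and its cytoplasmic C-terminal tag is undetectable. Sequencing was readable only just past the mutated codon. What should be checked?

Suspect a frameshift or premature stop just beyond the mutated codon, often introduced by the mutagenic primer. Losing about 45 residues would explain the size, the missing tag and, if the tail's ubiquitination sites are gone, the resistance.

1. Sequence the whole plasmid, or read back from beyond the tag, checking the primer region closely.

2. Inspect the original trace. Overlapping peaks after the codon suggest mixed plasmids, so retransform and pick single colonies.

3. If there is an error, retest a fully verified clone beside wild type, remaking it with fresh primers if necessary.

4. If the sequence is intact, test for proteolysis by lysing directly in SDS buffer. Recovery of the tag implicates clipping during extraction.

Don't count the substitution as resistant until full-length protein reproduces the result.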